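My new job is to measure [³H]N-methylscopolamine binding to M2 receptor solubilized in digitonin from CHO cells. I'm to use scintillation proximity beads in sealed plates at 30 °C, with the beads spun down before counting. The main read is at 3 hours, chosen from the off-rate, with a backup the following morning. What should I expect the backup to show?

Bead settling is the usual suspect for drift, but ours will already be pelleted.

I'm less sure about letting an off-rate define the finish. If sites go on changing character after they fill, the amount bound keeps moving however many half-lives have passed.

Here that could put the morning read below the main one, and I might discard it as spoiled when it was the better estimate. The same receptor extracted from Sf9 cells overshoots at about 20 minutes at this temperature, probably eases into lower affinity, and holds steady from 9 to 21 hours. It calls for about 15 hours, since 3 overstates binding. With another host and a bead-bound receptor, I can only suspect a similar drop.

Fortunately, plates can be reread. I'll count wells below, near and above Kd repeatedly during hour one, then at 3, 6, 9, 15 and 21 hours. If specific counts keep sliding, I'll investigate inactivation. If they come to rest above zero, I'll move the main read into the stretch where all three are flat.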